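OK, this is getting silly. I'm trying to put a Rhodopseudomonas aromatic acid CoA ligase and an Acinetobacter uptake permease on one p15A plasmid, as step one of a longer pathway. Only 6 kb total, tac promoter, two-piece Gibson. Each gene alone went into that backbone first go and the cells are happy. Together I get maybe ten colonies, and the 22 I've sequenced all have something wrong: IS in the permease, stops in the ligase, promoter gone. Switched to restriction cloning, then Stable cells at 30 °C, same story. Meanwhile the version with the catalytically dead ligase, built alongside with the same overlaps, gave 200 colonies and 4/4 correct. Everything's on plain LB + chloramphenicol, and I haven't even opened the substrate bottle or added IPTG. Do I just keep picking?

Stop picking. Your dead-ligase control says you're selecting against ligase activity when the permease is present. Most likely tac leaks, the permease imports trace aromatic acids from LB's yeast extract, and the ligase turns them into dead-end thioesters, draining CoA.

The lasting fix is to put a thioester consumer on the same plasmid and add the ligase last. Use your next pathway enzymes, through to one that releases CoA or makes a readily hydrolysed thioester, provided E. coli supplies their cosubstrates. Even slow enzymes may keep up with this trace flux. Sequence the clones and assay both uptake and ligase activity, since losing either also relieves toxicity. If you need this pair alone, include a suitable thioesterase or combine separate, tightly repressed plasmids just before the assay.

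Meanwhile, split the next transformation between LB and M9 glucose, washing the cells first and adding thiamine plus leucine for Stable. Healthy, correct clones only on M9 would implicate the medium. Tighter repression may help too: supply lacIq, or move to an arabinose or rhamnose promoter with 0.4% glucose, which won't shut off tac.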